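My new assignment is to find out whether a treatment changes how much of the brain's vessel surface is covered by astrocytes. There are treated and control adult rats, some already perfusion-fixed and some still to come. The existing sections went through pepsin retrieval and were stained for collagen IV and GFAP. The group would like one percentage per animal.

The denominator worries me most. Rat vessels with the densest GFAP often have little collagen IV signal, including in healthy, pepsin-treated tissue. Masking on collagen would therefore pull my percentages down, and I have no guarantee that the error cancels between groups. For the finished slides, I can report only coverage of collagen-positive segments, noting any gaps without calling them basement membrane loss.

The remaining animals need their vessels marked another way. Cold dextran–acrylamide casting with a fluorescent dextran is my first choice, since mouse vessels can be incompletely marked by tomato lectin, and gelatin perfusion can diminish their surrounding GFAP staining. Support for these choices is slim. I will check continuity inside GFAP sleeves after processing, and compare GFAP area against routinely fixed tissue.

Then I will build surfaces solely from the new label, set a common contact distance from its offset to apposed processes, and report 100 × surface within that distance of GFAP / whole surface. A second pass restricted to collagen-positive segments will estimate each group's bias.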